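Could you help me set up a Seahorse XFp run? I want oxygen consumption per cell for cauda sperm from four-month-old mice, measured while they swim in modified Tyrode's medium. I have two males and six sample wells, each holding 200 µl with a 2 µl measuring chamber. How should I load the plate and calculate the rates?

Start from how little of each well gets measured. A sensor that reads a small pocket of liquid misses everything outside it, and freely dispersed cells are mostly outside it.

Your pocket is a hundredth of the well. The million sperm usual for an attached assay would leave only 10,000 to produce a signal, and dividing by the full million would make them look about 100 times less active than they are.

You can keep them swimming by loading about 8 × 10⁶ per uncoated well, which two mice can supply for six wells. Dense as that is, rates stay stable because oxygen recovers between readings. Use cycles of two minutes' mixing, one minute's wait and three minutes' measurement, confirm the oxygen rebound, and average cycles three to six. Then mix each well, count 10 µl, and calculate rate per sperm as measured rate / (sperm per µl × 2 µl).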